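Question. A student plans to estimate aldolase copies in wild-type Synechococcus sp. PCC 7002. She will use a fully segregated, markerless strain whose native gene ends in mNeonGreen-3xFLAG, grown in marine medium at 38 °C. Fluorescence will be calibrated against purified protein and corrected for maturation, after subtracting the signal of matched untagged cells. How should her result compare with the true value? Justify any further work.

Model answer. Pigment autofluorescence is the obvious concern, but the untagged blank accounts for it.

The untested assumption is that making something visible leaves its quantity unchanged. A fusion is a different molecule from its parent, and cells may make or remove it at a different rate. Optical corrections recover molecules that are present but dim, and cannot recover those that are absent.

Here the student should obtain a sound count of tagged aldolase, which she would then attribute to the wild type. In Synechococcus elongatus, the same C-terminal tag tends to cut abundance by about half, for reasons not established. An underestimate is therefore the outcome to suspect, making the cell's investment in aldolase look too small.

However, that halving is known for only a few proteins in a different species, so she cannot simply borrow the factor of two. She should grow tagged and wild-type PCC 7002 in parallel, with about four replicates each, and analyse whole-cell lysates by mass spectrometry. Aldolase peptides shared by both strains, normalized to the bulk proteome, give the tagged-to-wild-type ratio, which should be near one if the tag is harmless. She should report her fluorescence count divided by this ratio.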